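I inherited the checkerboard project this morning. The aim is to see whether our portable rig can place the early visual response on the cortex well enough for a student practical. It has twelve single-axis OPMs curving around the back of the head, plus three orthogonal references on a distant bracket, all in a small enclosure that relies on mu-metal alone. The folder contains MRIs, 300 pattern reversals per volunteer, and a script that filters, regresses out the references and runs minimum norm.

That script trusts regression to clear the interference. In this enclosure, a large, nearly uniform remainder could survive and pull the maximum off target. I'll try first-order homogeneous field correction. My traces may come out half as tall, and I mustn't mistake that for failure, since the noise may drop much more.

Bad channels have to go first, or I'll smear their noise everywhere. After regression, I'll build N from the n × 3 unit orientations and apply M = I − N pinv(N) to the recordings and lead field alike. Covariances will come from corrected epochs, with whitening at rank n − 3.

The old script supplies my control, on matching trials and channels. I'll score sensors and sources by |peak mean − baseline mean| / baseline SD. Better scores across volunteers, with a maximum in well-sampled visual cortex, will mean the correction stays. I'll reserve some trials for reporting.

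I can't assume this carries over to vision. If ‖Ml‖/‖l‖ for the target's lead field falls below the retained noise fraction, my geometry is working against me.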